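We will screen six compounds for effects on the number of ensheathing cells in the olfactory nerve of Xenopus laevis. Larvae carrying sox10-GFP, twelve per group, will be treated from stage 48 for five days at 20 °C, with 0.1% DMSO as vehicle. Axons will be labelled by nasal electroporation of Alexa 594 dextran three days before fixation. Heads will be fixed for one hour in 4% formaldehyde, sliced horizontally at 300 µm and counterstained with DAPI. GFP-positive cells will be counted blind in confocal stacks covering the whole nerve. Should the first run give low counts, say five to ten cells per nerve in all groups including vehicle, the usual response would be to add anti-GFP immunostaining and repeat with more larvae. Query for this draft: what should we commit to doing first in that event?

Before treating five to ten cells as a failure, we should remember that we have no established number for this small larval nerve. What we count is separable patches of GFP above background. We could get a low number because there are few ensheathing cells, because many are dim or do not express the transgene, or because neighbouring cells wrap the bundle so closely that several look like one.

Compound toxicity cannot explain low vehicle counts, and 0.1% DMSO is an unlikely culprit. An hour in formaldehyde usually preserves useful GFP fluorescence, so we shouldn't assume fixation erased it. The stacks cover the whole nerve, which removes undersampling, although signal could fade deep in a 300 µm slice. Electroporation might disturb the nerve, but wholesale loss of its glia would be a surprising result. Weak or partial reporter expression remains plausible, as does a truly small population. Antibody would help with dim cells, but it cannot reveal cells that make no GFP, and more larvae would only make a biased count more precise.

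Fortunately, our stacks already hold a count that is independent of the reporter. Olfactory neurons have their cell bodies in the epithelium, so nuclei within and tightly against the dextran-labelled nerve should largely belong to ensheathing cells. Some may be fibroblasts, immune cells or migrating neurons, which makes DAPI an approximate ceiling. If we find only a handful of nuclei and nearly all have GFP around them, the low count is real and staining has little to add. If many nuclei share continuous GFP, we need to score by nucleus. If many lack GFP, a small antibody trial becomes worthwhile.

I can't predict which we will see, but I'm confident about the order of work. The draft should commit us first to counting, blind, the nerve-associated DAPI nuclei and their GFP-positive fraction in the existing vehicle stacks, before any new staining or larvae.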